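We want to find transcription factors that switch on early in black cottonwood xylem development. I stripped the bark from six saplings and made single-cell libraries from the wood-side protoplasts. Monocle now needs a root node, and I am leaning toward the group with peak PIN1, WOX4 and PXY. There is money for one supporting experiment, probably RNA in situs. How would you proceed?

Spend the money on transcriptomes of laser-microdissected fibers, vessels and rays. Most initials depart with the bark, so your proposed root may be differentiating rays, which express those genes too. Your "early" factors would then be late ones. In situs could falsely reassure you, because rays reach the cambium.

Match clusters to references by both transcriptome-wide correlation and overlap of upregulated genes. Fix those three endpoints, then seek roots among the remaining clusters. Evidence across labs is mixed, so also test your candidate for photosynthesis genes, which would support ray identity.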